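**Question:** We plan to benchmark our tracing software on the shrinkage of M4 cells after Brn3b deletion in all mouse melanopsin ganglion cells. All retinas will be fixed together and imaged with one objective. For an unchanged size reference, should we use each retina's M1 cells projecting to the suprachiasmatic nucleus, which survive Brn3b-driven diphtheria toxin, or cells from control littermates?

**Best answer:** Most people would worry about uneven fixation between animals, but processing everything together largely covers that.

I'd look instead at how your reference earned its status, which was by failing to respond. When a test requires some further event beyond the activity you care about, real activity that falls short of that event scores as zero. Mouse tumor cells exposed to a therapeutic adenovirus can stay alive and show no reporter glow, although the virus has entered and switched on an early gene.

Your further event is death. A weakly active Brn3b locus probably makes too little toxin to kill, while supplying enough factor to shape the cell. If your reference shrinks too, dividing by it will understate the M4 change, and you might blame the software.

Use the littermates. These M1 survivors do express some Brn3b and depend on it. Expression and size both decline from M4 to M2 to M1, yet deletion makes even M1 somas smaller and their arbors smaller and simpler, and the daily entrainment they support weakens. Confirm each cell's subtype by stratification and markers, and compare it with the same subtype in controls. Match retinal position as well, since ventral M1 cells tend to express more and change more.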